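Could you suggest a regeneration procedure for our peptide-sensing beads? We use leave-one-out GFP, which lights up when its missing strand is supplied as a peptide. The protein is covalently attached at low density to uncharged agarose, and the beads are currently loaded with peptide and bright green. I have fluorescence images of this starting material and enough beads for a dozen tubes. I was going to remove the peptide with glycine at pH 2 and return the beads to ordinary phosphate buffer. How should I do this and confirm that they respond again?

Green signal from these beads arises when the peptide completes the GFP barrel around its chromophore. Acid unfolds the protein and releases the peptide, and neutralization lets it refold with an empty pocket, ready to light up again.

That last stage can fail on a positively charged support such as Ultrabithorax (Ubx) fibers. Negative residues around the vacant pocket appear to stick to the scaffold and block rebinding, so those fibers need 1.0–1.25 M NaCl during both stripping and refolding. Your agarose is uncharged and offers no such attraction. Go ahead with your ordinary buffers.

1. Set aside some untreated beads as a brightness reference, and some agarose without protein as a blank.
2. Soak the remaining beads in 100 mM glycine-HCl, pH 2.0, starting with 10 minutes.
3. Pellet them gently, discard the liquid and rinse once with fresh acid. Remove released peptide before neutralizing, or it can simply bind again.
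4. Wash three times for 10 minutes in 100 mM sodium phosphate, pH 8.0. Check that the final wash has reached that pH.
5. Divide the beads into replicate tubes. Incubate half overnight at 25°C with 120 µM peptide, and half in the same buffer without peptide.
6. Image all groups at the same pH and exposure. Acid itself quenches GFP, so darkness at pH 2 does not prove that the peptide has gone.
7. Subtract the blank, compare beads of similar size and express each signal as a fraction of the untreated reference. Divide the signal with peptide by the signal without it.

Successful regeneration gives dim beads without peptide and clearly brighter beads with it. If both groups remain bright, repeat the acid wash to remove retained peptide. One successful round does not establish a working lifetime, so measure recovery after every cycle you intend to use.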